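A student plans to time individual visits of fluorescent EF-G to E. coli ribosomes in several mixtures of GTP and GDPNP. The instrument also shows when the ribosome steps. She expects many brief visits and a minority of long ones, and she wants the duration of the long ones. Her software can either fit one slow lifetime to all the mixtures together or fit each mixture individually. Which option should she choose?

**1. Why should she not start with the joint fit?**

It assumes that the mixture controls only how often stalls occur. In this system, a higher GDPNP:GTP ratio can also make them several times longer. Escape depends on the free nucleotides while EF-G remains bound, most likely because GDPNP slowly leaves and GTP enters and is hydrolyzed. A forced common lifetime would conceal that dependence.

**2. How should she collect and fit the dwells?**

She should span 1:9 to 3:1 GDPNP:GTP, keep total nucleotide and illumination constant, and include GTP alone. She should measure the bleaching lifetime, because bleaching clips long dwells and flattens the trend. If dwells approach it, the first thing to try is dimming until it is about ten times the longest expected dwell.

She should time release from the step and set aside visits with no step, which stay short and dilute the slow fraction. She should also confirm unbroken fluorescence during stalls, since a gap could mean that another EF-G took over.

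For each mixture, she then maximizes the likelihood using

p(t) = [(1 − f)/τn] exp(−t/τn) + (f/τs) exp(−t/τs),

where τn is the normal lifetime, and the stall lifetime τs and stall fraction f are both free. Truncated events are censored, meaning that they contribute the probability of lasting at least as long as observed.

**3. What would justify sharing a lifetime afterward?**

The 1:9 data cannot settle this, because rare stalls can blend into the tail of normal release and exaggerate a trend. She should take two well-separated, stall-rich ratios, fix normal release from the GTP-only data, and compare shared and separate values of τs. If sharing fits well and τs is far shorter than the bleaching lifetime, she can share it across the tested range. If τs rises, she should keep individual fits, give both concentrations with each, and record for longer.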